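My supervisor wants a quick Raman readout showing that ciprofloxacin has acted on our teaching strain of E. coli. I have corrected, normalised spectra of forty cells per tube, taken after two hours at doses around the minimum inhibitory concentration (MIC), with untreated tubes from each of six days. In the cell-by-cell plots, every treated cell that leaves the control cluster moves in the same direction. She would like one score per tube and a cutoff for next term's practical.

Before averaging, I should remember when that goes wrong. Near the MIC of gentamicin or amoxicillin, susceptible cells can move both ways along one signature, so their shifts cancel and a straight boundary cannot catch both groups. That would call for classifying cells individually with a nonlinear model and voting.

Here the plots show that all the responders go one way, which fits what I know of ciprofloxacin. Nothing opposes their shift. Unchanged cells will dilute the mean, but it will still grow as more cells respond, and averaging will reduce noise. The ordinary analysis is appropriate.

I'll average each tube's spectra and subtract that day's untreated mean. To get examples of no response, I'll split the untreated cells into two groups and take the difference between their means. The score will be the projection onto the average shift at inhibitory doses in the training days, with a cutoff between the untreated and inhibited scores. I'll leave out one day at a time to check that cutoff, then put the calculation in a spreadsheet for the class.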